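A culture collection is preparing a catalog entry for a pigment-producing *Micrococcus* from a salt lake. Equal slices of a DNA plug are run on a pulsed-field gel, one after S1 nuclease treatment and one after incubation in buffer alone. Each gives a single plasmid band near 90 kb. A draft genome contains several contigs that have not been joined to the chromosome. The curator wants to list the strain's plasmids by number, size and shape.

**Question 1. What can the curator write from the gel alone?**

The entry should read "at least one plasmid of approximately 90 kb, possibly linear; a co-migrating plasmid cannot be excluded." A circle can stay in the untreated well and, after S1 opens it, run with a linear plasmid of similar length. One plasmid and two plasmids therefore give the same pattern. Proving that S1 was active, or that the visible molecule is linear, leaves this possibility open.

**Question 2. How can the number be established?**

First, compare the equally loaded lanes. A brighter or wider band after S1 suggests overlap, but cannot settle it, because intensity also reflects loading and copy number.

Second, investigate every unplaced contig, particularly those with replication genes. Deep coverage alone does not resolve replicons.

Third, test candidate circles by PCR outward from the contig ends, and sequence each junction.

Fourth, and most importantly, design a unique probe for each replicon, check for cross-hybridization, and blot both lanes with their wells. A retained circle's signal lies in the well without S1 and in the band with it. A linear plasmid's signal lies in the band both times. A negative result with another plasmid's replication gene is insufficient, because that probe may miss a divergent replicon.

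**Question 3. One probe marks the band in both lanes. What remains before the entry is final?**

Its target still needs a topology test, since some circles band untreated and laboratories differ on how well circles are retained. Choose an enzyme that cuts once, well away from the putative ends. A circle yields one full-length fragment. A linear plasmid yields two shorter fragments, of which one probe may reveal only one. Check any retained circle too, adding a separate digest that cuts the chromosome but spares the circle, which should leave its signal in the well.

Finally, match every replicon to the gel. Linear plasmids can assemble short, so unequal contig lengths do not exclude a shared band.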